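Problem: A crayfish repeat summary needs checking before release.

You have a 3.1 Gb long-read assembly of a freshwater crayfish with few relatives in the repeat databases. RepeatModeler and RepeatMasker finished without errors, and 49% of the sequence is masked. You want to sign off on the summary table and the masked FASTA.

The usual practice is to accept a believable total, but these programs can miss most tandem repeats. RepeatModeler targets interspersed elements, and RepeatMasker's tandem search targets short units. Long satellites can escape both, sometimes leaving tens of percentage points uncounted.

To fix this, hardmask the interspersed repeats in a copy of the assembly so they are not counted again. Run Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Convert the hits to zero-based BED and merge them with the RepeatMasker intervals. Divide the merged length by the assembly length, and give the added tandem bases their own row. Apply the same intervals to the original FASTA with `bedtools maskfasta -soft`.

Before release, run an independent pipeline such as HiTE and report each class as a range, since matching interspersed totals can conceal quite different classifications. Check self dot plots of unmasked sequence for remaining periodicity. Evidence on the size of the gap is thin, and a tandem-poor crayfish may gain little.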